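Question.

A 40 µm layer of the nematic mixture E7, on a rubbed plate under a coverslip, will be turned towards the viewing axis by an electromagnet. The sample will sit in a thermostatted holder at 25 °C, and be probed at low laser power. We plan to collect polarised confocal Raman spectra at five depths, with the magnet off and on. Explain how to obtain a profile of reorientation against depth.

Model answer. Heat from the magnet is the obvious concern, but the thermostatted holder deals with it.

More serious is that the perturbation changes a medium on which the readout depends. When a treatment affects a step between the event and the detector, impairment of that step lowers the signal regardless of the event. In yeast, the chemical DTT triggers membrane recycling but probably inhibits the tag cleavage used to measure it, so the response is underestimated.

The vulnerable step here is focusing. Turning the molecules changes the refractive index, which can shift and blur the focal volume differently at each depth. Lost light would raise the raw off/on ratio and be read as extra reorientation, perhaps suggesting a false anchoring gradient. This happens in electrically switched 5CB, and should be suspected with E7 and a magnet.

Each spectrum therefore needs an internal reference from the liquid crystal itself. In 5CB this is the 625 cm⁻¹ band, but a candidate in E7 must be tested. Rotate the polarisation on a uniformly aligned, untwisted sample, and accept only a band whose intensity stays constant. With polarisation along the rubbing, measure that band, N, and the ring stretch, S. Check N_off/N_on at each depth to reveal the optical contribution, and plot (S_off/N_off)/(S_on/N_on) as the profile, with error bars that include the noise in N.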